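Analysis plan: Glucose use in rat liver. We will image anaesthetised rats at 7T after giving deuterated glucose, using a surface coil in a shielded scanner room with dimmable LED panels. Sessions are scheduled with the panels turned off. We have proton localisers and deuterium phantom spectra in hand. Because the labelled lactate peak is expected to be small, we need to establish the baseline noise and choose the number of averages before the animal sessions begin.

Baseline noise will be defined with the lighting isolated at its circuit breaker. Dark panels can still have live drivers, and an ordinary on/off comparison would conceal whatever they emit in both conditions.

Facilities staff will locate and label the breaker, checking the technical room, and authorise its use. They will verify that ventilation, oxygen monitoring, emergency lighting and the intercom remain available.

With a phantom loaded and the RF door shut, we will collect receive-only deuterium data under three conditions: lit, normally switched off and isolated. Gain and bandwidth will stay constant, and we will repeat the cycle to expose drift. We will inspect the spectra and calculate R = SD(condition)/SD(isolated), where SD is the noise standard deviation. Matching the isolated sensitivity takes R² times as many averages.

Support for this practice comes from one installation, so we assume no particular gain. Unless normal switching is equally quiet, the averaging calculation, calibrations, prescans and animal scans will all use isolation, with animal monitoring maintained. Any lighting change will prompt a retest.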